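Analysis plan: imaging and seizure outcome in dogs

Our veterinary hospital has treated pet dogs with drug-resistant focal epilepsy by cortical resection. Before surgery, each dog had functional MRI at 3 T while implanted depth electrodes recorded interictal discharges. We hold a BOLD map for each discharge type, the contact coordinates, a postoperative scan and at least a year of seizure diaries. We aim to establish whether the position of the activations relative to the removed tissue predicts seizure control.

The usual analysis predicts failure whenever the strongest peak is spared, which is too pessimistic with implanted electrodes. At 3 T, contacts attenuate signal within about 1.75 cm, so the important activation may be fragmented or ranked second. Removing a weaker cluster can therefore accompany a good outcome. Counting such maps as predicted failures can lower negative predictive value from near 1 to roughly 0.6.

1. We will threshold positive responses at z > 3.1 and cluster P < 0.01, calling the peaks of the two strongest clusters z1 and z2.

2. We will retain maps of at least medium confidence, defined by 0.0813·z1 + 0.6135·(z1 − z2) > 1. High confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. About half may pass.

3. We will classify each map against the coregistered cavity. It is fully concordant if the strongest peak lies inside, and partially concordant if that peak lies outside but within 2 cm and its cluster overlaps the cavity. It is partially discordant if the strongest cluster is entirely spared but another significant cluster is resected, and fully discordant if none is resected.

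4. We will compare only the two full categories, using Fisher's exact test on outcomes equivalent to Engel I–II versus III–IV. The partial categories, perhaps 40% of retained maps, will be tabulated separately and pooled only in a sensitivity analysis.

5. We will report partial maps as indeterminate, however distant the peak. Full discordance will suggest poor outcome, while full concordance will not promise success.

6. We will vary the thresholds, measure how close resected secondary clusters lie to contacts, and inspect each dog's other confident maps for a second focus.

The human evidence is thin, differs between laboratories and may not transfer to dogs. We will therefore check whether partial and full discordance actually have different outcomes in our animals.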